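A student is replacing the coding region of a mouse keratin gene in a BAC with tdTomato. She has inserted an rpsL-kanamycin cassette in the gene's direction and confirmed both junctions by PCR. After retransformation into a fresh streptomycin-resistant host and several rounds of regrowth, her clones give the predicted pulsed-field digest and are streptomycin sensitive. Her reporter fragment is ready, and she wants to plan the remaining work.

Question 1. When is the direction of a temporary cassette a reason to redesign?

Answer. It is a reason when correct intermediates are absent or unstable despite working controls, or when precedent at the locus favors the other direction. The intermediate must propagate in E. coli even though the cassette is eventually removed. At human transthyretin, the cassette should oppose the gene for this reason. That evidence comes from one locus and does not make reversal universally better.

Question 2. Should this student build a reversed version?

Answer. She should not. Her clones keep the correct digest and streptomycin sensitivity after retransformation and regrowth. She already has the stable intermediate that trying both directions is meant to find, so rebuilding would only cost time.

Question 3. What should she do next?

Answer. She should proceed as usual, restoring the recombineering functions and introducing tdTomato in the gene's direction under streptomycin selection. She should then retransform to remove residual intermediate, repeat the digest, and sequence the insert and both junctions.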